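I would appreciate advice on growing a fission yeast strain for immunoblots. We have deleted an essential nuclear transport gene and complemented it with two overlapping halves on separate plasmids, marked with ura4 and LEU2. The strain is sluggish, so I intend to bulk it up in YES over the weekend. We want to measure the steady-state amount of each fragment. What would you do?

Use defined medium lacking uracil and leucine for every plate and culture. Survival demands only the protein's function, which an intact copy could supply. In budding yeast living on overlapping Tim44 halves, full-length protein can reappear after one nonselective night. For your gene, treat that as a risk to check. Split several verified colonies between otherwise identical media with and without selection, and blot after one night and a few passages. Run every experimental preparation beside a full-length control too, using antibodies that detect both halves and the whole protein. Quantify only preparations without the intact band.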